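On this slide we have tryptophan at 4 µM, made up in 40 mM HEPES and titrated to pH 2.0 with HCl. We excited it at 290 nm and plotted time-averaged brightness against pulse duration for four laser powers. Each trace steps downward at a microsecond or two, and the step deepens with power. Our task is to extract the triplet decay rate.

Can we assign that step to the triplet? In acid without buffer we would hesitate, since a microsecond brightening, probably from sluggish protonation changes, offsets it. But this solution contains 40 mM HEPES, enough to make that effect negligible. So we proceed normally and fit all four traces together, allowing for the radical and a slower dark state. The triplet step relaxes at b + kt and has depth b/(b + kt). Below saturation, the build-up rate b scales with power, while the shared constant kt is the decay rate we wanted.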